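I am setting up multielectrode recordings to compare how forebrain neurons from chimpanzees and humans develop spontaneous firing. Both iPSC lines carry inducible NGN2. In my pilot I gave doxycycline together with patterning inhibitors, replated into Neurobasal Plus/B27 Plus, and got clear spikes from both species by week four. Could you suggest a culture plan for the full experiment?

Spikes arise from excitable neurons of any region, so yours cannot establish forebrain identity. Young NGN2 neurons still follow regional cues, and immediate Plus medium pushes them toward posterior fates, even after patterning.

Finish six days of BMP, MEK and WNT inhibition before giving two days of doxycycline. Replate in standard Neurobasal with B27 without vitamin A, and move to Plus only seven days later. This schedule rests on a few human lines, so compare TBR1 and HOXA1 after immediate and delayed switching in each species. You want high TBR1 and low HOXA1.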